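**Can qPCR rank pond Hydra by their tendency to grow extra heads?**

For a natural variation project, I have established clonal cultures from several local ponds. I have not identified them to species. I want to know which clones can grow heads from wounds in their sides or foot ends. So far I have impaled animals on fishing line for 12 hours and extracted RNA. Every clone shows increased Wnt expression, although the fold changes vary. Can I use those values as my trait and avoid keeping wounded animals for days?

**Best answer**

Wnt genes rise after prolonged injury in Hydra whether or not an ectopic head will follow. Basel, 105 and AEP all show the rise, yet only Basel and 105 form ectopic oral structures after transverse impalement. Intact Basel also induces these genes without forming extra heads. Your values therefore establish a wound response, and you need to score each clone's anatomy directly.

1. Obtain Basel and include it in every session. Transversely impaled Basel lacking head and foot is your positive control.
2. Remove the head and foot from test animals immediately before impalement, since existing organizers inhibit new heads.
3. To test side wounds, pass the line across the middle of the column and leave it for 12 hours.
4. To test foot ends, thread other animals lengthwise for 12 hours, then cut away the oral half. Skipping this cut can make a responsive clone look unresponsive, probably because the oral wound regains its inhibitory ability first.
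5. Include impaled intact animals as negative controls, plus an immediate-withdrawal group to show what wound duration contributes.
6. Four days after injury, count ectopic tentacles on each animal. Expect positive outcomes to range from a lone tentacle to a whole head.
7. To check TCF dependence in responders, compare recovery in 5 µM iCRT14 with recovery in 0.05% DMSO. The inhibitor should lower the count.

Use tentacles per animal as your trait, keeping the two wound types separate. When a clone induces Wnt but grows nothing while Basel responds, suspect its genetic background before your handling. That result does not mean it cannot regenerate normally or form heads after grafting or drug treatment.

Evidence for strain differences is thin and limited to transverse wounds in laboratory stocks. Your isolates could behave differently, so measure their frequencies in a small pilot before fixing sample sizes.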